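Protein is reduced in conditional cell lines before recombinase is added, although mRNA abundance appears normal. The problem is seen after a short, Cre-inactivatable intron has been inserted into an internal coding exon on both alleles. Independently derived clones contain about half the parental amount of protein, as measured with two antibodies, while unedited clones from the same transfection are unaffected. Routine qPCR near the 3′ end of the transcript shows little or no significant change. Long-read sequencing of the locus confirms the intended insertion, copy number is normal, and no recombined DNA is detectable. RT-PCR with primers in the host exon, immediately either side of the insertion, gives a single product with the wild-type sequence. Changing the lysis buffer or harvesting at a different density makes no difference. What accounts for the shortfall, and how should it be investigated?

The likeliest cause is mis-splicing. The intron's donor can join the next native exon, dropping the host exon's downstream portion, or the whole split exon may be poorly recognized and skipped. Both products still register in the 3′ qPCR but cannot amplify with your host-exon primers.

Outcomes vary between alleles, so repeat the RT-PCR from the preceding exon to several downstream exons and sequence every product. Quantify the junction between the downstream portion and the next exon by digital PCR. Include parental cells and a four-hour cycloheximide treatment to expose unstable products. A halving of correct message would explain the protein loss.

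If skipping and cryptic splicing are absent, test intron retention with a cassette-specific primer on DNase-treated nuclear and cytoplasmic RNA. If that is also negative, examine translation by polysome profiling.

For faulty splicing, move the intron to a larger exon, avoiding predicted splicing enhancers, or use conventional floxing. At any new site, losing the downstream portion should cause a frameshift. Meanwhile, treat these clones as hypomorphs.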